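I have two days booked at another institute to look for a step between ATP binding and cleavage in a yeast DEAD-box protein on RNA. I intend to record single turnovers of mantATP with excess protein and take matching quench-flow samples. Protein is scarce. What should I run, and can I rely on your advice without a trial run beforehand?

You can rely on the reasoning and the binding arithmetic, but the choice of label needs testing. Analogs can differ in the phases they show for helicases on single-stranded DNA. How they behave with your protein on RNA is open.

Two rules need no trial. An unseen phase doesn't prove a step absent, and equal fluorescence and cleavage rates don't give their order, since quick cleavage follows the pace of a slow earlier step.

Before traveling, confirm mantATP hydrolysis and measure mantADP binding to protein-RNA. With diphosphate in large excess, fit kobs = kon[mantADP] + koff, checking koff by an unlabeled ADP chase. Then Kd = koff/kon, and retention is about [E]/([E] + Kd) at the mixed protein concentration. Poor retention might conceal a rise, and good retention doesn't guarantee a responsive label.

Pilot another hydrolyzable analog too. Deac-aminoATP works for PcrA, but you must measure whether its product stays on your protein.

Spend some protein on those checks, then bring both analogs and their ATPγS counterparts. Assign a phase before cleavage only if it persists while quenched samples show negligible hydrolysis.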